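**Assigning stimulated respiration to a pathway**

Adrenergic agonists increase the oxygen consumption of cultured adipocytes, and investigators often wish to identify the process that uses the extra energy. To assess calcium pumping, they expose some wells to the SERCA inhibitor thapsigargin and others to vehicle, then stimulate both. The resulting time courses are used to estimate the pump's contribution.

A valid estimate requires three measurements from each well. Record the untreated rate (B), inject inhibitor or vehicle and record for about an hour (D), then add agonist and record through the peak (P). Plot the complete traces and calculate from group means:

Sensitive fraction = 1 − (P − B)inhibitor / (P − B)vehicle.

The reference must be B because thapsigargin can itself increase resting respiration without changing the peak. In that case, P − D understates the response by the whole of the increase. Subtracting an inhibitor-only control makes the same mistake, while treating cells before the run prevents the shift from being observed.

Dependence is supported only when P − B declines and toxicity has been ruled out. A decline confined to P − D reflects the altered baseline.

An unchanged peak also calls for care, since cells may compensate or reach their respiratory limit, and albumin may bind the drug. Test capacity with FCCP in parallel wells, and seek confirmation by SERCA2 knockdown and calcium chelation. Evidence for the shift is narrow, so measure D − B in every new cell model.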